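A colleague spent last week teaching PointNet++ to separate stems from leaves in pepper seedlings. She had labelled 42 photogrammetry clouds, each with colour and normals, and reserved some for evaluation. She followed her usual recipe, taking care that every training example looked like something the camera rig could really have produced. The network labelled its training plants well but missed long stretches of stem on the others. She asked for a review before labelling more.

Your recipe keeps coordinate jitter realistic, which may be ten times too weak to curb overfitting. Scale plants to unit height, compute normals, and then add fresh, unclipped Gaussian noise to the training coordinates at every load. Leave colours, normals, labels and evaluation clouds alone. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12 on validation stem F1 over several seeds, going higher until it plateaus. Keep settings that make the peppers unrecognisable, since these can add roughly 15 points. The evidence is narrow, so confirm on untouched plants.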